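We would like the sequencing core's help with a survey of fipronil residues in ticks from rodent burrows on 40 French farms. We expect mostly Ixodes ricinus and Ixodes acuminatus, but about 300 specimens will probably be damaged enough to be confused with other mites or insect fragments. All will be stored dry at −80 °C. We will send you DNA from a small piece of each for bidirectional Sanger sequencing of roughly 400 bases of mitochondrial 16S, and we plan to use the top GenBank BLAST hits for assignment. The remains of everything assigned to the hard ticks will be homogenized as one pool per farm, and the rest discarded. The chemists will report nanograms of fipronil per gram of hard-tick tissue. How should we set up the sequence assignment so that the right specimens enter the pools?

We usually distrust a top BLAST hit because naming a species assumes a complete, correctly labelled database. Here, though, we only need to decide whether each specimen is a hard tick, so let's see which worries survive.

Suppose Ixodes acuminatus is thinly represented, or a record carries the wrong Ixodes name. We would still land on a hard tick, and the specimen would enter the same pool. The same goes for hybrids or an unexpected Dermacentor. Roughly 400 bases of 16S is ample at family level, and soft ticks should match their own family.

Could we let in a mite or insect? Burrow fauna are patchily represented, and BLAST ranks whatever is available, so an obscure mite might have a tick as its nearest hit. But we would expect a distant or partial match, whereas French hard ticks should have close relatives matching along the whole read. That difference is already visible in the BLAST output.

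Might we lose real ticks? Dry storage at −80 °C preserves a short mitochondrial target well, physical damage does not change the sequence, and host blood should not dominate with arthropod-directed primers. An occasional failed read would remove that specimen's mass along with its fipronil, so it need not bias a concentration. Trees or a second marker would mostly refine species names that disappear on pooling.

So we can keep your plan: merge the trimmed reads, take the top hit and pool the specimen if that hit belongs to Ixodidae. Our one precaution is to inspect weak matches before pooling, say those below 90% identity or covering only part of the read, and leave out any that fit other arthropods about equally well. We can be quite confident that nearly every readable specimen will be sorted correctly.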